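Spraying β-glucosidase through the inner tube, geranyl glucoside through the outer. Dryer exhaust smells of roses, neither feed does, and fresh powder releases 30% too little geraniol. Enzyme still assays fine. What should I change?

I'd dry the enzyme and glucoside separately, then blend the powders. The rose smell suggests that they react while the droplets are wet, and the freed geraniol leaves in the exhaust. Separate nozzle channels only keep them apart as far as the tip.

If you need both in one particle, try these in order:

- Swap the feeds, with glucoside inside and enzyme outside. The small glucoside probably diffuses into the core, which stays wet longest, while enzyme fed outside should stay near the surface and dry first. This may not help every enzyme, so compare geraniol release and enzyme activity both ways.
- Cut the enzyme loading to about a quarter and chill both feeds. Release on wetting will be slower, but more substrate should survive.
- Raise the carrier to 20 to 30% solids, using maltodextrin for example, and atomise more finely so the droplets set sooner.
- Move the feeds to a pH where your enzyme is slow but stable, using a weak buffer that the release medium can override.

To confirm the cause and compare runs, extract fresh powder directly into methanol and measure intact glucoside. Dissolving it in water first would restart the reaction. Roughly 30% missing would account for your gap. If most is still there, extend the release assay and use sealed vials with a geraniol recovery standard.

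Should losses stay high, granulate the two separate powders by dry compaction, which keeps them together without wetting them.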